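How much activity does a positive result really prove?

Some bacteria die unless a transporter flips polysaccharide building blocks across their membrane. Replacement transporters can keep an engineered selection strain alive, and then fail when the pathway is expressed normally. Possibly they only just clear a low bar for survival.

Yeast can be made to depend on a spliced reporter for growth. They need so little of its product that a splicing mutant may still grow while a blot shows it making far less than normal. In both cases, passing an easy test says little about how much function remains.

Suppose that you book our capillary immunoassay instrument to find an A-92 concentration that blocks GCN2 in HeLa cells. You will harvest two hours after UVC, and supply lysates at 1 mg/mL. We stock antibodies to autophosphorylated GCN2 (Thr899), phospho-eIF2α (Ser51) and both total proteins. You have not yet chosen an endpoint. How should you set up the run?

Consider how little activity each endpoint might require, because the least demanding will be the last to respond. Thr899 may resemble survival in the selection strain or yeast growth, while the substrate eIF2α resembles rescue under normal expression or reporter yield. That account is untested, but relying on Thr899 could make you overestimate the dose.

In U2OS cells, roughly 5 µM A-92 can prevent eIF2α phosphorylation with little effect on Thr899. Four times as much can raise phospho-eIF2α without any stress, which neither microbial example would predict. Agreement between laboratories is incomplete, so verify both effects in HeLa.

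Bring us vehicle and five doubling doses starting at 1.25 µM, each with and without UVC. Request phosphorylated and total eIF2α, and compare their ratios. Select the lowest dose at which the UV-induced increase disappears and the drug-only sample is no higher than vehicle, even with abundant phospho-GCN2.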